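The antibody MEM154 is meant to tell you which variant of an immune receptor a cell carries. On donor cells it stains variant V strongly and variant F poorly. Yet engineered cells carrying V can stain faintly and be called F, probably because they display far less receptor.

Now take malaria researchers, who use a drug and a detergent to drain a parasite's cytosol and leave its organelles. A dose that releases the usual marker can leave another cytosolic protein behind, looking organellar. Nobody knows why. The shared pattern is that conditions proved on an easy target misclassify a harder one.

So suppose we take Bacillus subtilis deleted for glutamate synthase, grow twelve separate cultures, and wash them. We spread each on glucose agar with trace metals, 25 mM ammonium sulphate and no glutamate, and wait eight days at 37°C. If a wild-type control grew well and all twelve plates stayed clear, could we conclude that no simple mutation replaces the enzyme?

Again our only assurance comes from the easy target, and a harder one may fall short without being incapable. Think of the wild type as the donor cell, or the obliging marker. The harder target is a mutant using aspartase in reverse, which probably needs more ammonium to get established. We'd declare the enzyme irreplaceable, when losing one repressor, AnsR, can open a bypass.

With the receptor you can sidestep the test by sequencing, but we have no mutant to sequence yet. Like the parasitologists, we must raise the dose. This selection fails at 25 mM ammonium sulphate and works readily at 134 mM, especially with 74 mM urea. Run those plates beside the standard ones, with about 10⁷ cells each, for at least eight days, and attach the concentration to any negative you report.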